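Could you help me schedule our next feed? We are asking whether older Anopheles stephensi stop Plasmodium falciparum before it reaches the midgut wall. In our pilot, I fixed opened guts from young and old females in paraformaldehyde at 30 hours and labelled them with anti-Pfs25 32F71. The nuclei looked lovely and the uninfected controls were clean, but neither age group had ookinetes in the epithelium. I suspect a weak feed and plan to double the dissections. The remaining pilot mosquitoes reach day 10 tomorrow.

Dissect those survivors before blaming the feed. If they carry plenty of oocysts, ookinetes crossed the wall and your stain missed them. That is quite plausible, because 32F71 seems to lose recognition of ookinetes after paraformaldehyde. Clean negative controls cannot expose this, and more dissections would only add zeros.

Confirm it with ookinete-positive bloodmeals, comparing an unfixed portion with a portion fixed your way, and include uninfected meals. Then schedule the following for both ages.

1. Count bloodmeal stages in homogenate dried onto coated slides, given two minutes in ice-cold acetone and then antibody.
2. At 28–32 hours, collect blood-filled guts for complete, oriented 2 µm Giemsa sections. Trace each parasite across sections and distinguish those beside, within and beyond the epithelium. Sheets need a separately validated stain.
3. At 56–62 hours, label intact, unfixed guts with titrated FITC-32F71 in detergent-free PBS, initially for 30 minutes at room temperature. Wash and count green-rimmed oocysts straight away within containment.
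4. Reserve females for day 10 again.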